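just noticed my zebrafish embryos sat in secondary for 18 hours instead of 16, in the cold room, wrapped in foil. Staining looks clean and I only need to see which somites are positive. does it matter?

No, it doesn't matter. Both 16 and 18 hours are normal overnight incubations for secondary in the cold, and the foil protected the fluorophore. The main risk of a much longer incubation is extra background, and your staining is clean.

Go ahead and score your somites, and just note the actual time in your notebook.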